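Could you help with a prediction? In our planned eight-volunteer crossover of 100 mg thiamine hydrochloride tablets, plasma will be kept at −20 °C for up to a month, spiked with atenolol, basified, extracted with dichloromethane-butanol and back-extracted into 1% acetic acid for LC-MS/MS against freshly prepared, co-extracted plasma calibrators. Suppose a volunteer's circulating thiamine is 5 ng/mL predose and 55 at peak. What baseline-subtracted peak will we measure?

Your true increment is 50 ng/mL, so the question is whether anything affects the volunteer's samples differently from the calibrators. Storage is the obvious candidate, because only the samples spend a month frozen. Thiamine is vulnerable to alkali, heat and sulfite, but it is reasonably stable in frozen plasma over this period. It would take a 20% loss to bring the increment down to 40 ng/mL, and my rough expectation is a few percent at most.

The extraction deserves a thought too. Thiamine is a very polar cation that undergoes ring opening in base, so recovery into dichloromethane-butanol may be modest, and atenolol won't track that chemistry closely. However, your plasma calibrators undergo the same basification and back-extraction, so a consistent fractional loss is built into the calibration slope. It costs sensitivity, particularly predose, without lowering the calculated concentration. Bias would require samples and standards to be handled differently, such as spending substantially different times in base.

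Finally, the calibrator plasma contains its own thiamine, probably a few ng/mL. If you plot response against added concentration with a fitted intercept, both of the volunteer's readings will be low by that amount unless you correct for it. That matters for the absolute predose value, but it cancels on subtraction. With 3 ng/mL in the pool, for example, you would read 2 and 52 instead of 5 and 55.

I expect you to measure a baseline-subtracted peak of about 50 ng/mL, with ordinary assay error putting an individual result at roughly 45 to 55. A month at −20 °C should not materially change that.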